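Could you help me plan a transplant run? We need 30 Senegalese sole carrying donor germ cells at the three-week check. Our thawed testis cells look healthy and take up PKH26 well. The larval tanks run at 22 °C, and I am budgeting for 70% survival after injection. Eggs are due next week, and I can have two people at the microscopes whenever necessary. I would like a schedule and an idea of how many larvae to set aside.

The usual approach is to inject as soon as larvae can be handled, to get ahead of immune rejection. In sole, that leaves only about a tenth or fewer of the survivors with incorporated cells. Waiting for metamorphosis to begin raises this to around a quarter, but the advantage is gone by the time it ends.

1. Put both people down for day 10 after hatching. The precise best day is not firmly established, so examine the fish daily and go by their development.
2. Pick larvae close to 5.2 mm that are just starting to transform. Accept early eye migration and exclude fully settled fish. This choice matters most.
3. Divide your target by survival and expected incorporation: 30 / (0.70 × 0.27) is about 159. Set aside 200 for safety, plus controls.
4. Anaesthetise for one minute in seawater containing 75 mg/L MS-222, then deliver about 13 nL intraperitoneally.
5. Keep replicate batches near 20 °C. At three weeks, score gonadal fluorescence against uninjected siblings, and use your own rate to size the next run.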